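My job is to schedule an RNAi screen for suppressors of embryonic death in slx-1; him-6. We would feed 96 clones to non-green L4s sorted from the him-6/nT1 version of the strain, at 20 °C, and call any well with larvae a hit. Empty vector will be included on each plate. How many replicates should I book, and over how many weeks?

The replicate number depends on a background of zero, and that zero would rest on one way of maintaining the parents. Apparent lethality can depend on the balancer that the tested animals came from, although they no longer have it. Extra wells would just sample the same history again.

Here the nT1 route should indeed leave the control wells empty of larvae. Yet the genotype isn't completely lethal, so a hit might relieve something peculiar to this stock and tell me little about slx-1 and him-6. With the cause unknown, I couldn't tell which.

Homozygotes from slx-1/hT2; him-6 give about 15–20% viable progeny. That is the better-supported baseline, though background differences haven't been ruled out. So the first weeks go to outcrossing at least four times, building that stock and freezing it. Then I'll measure hatching on empty vector, using only non-green daughters of green mothers, and set replication from the variation between broods. A hit must raise the hatched fraction above that baseline. If the pilot gives zero, I'll check the genotype through another balancer or unbalanced parents before designing a screen around complete lethality.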